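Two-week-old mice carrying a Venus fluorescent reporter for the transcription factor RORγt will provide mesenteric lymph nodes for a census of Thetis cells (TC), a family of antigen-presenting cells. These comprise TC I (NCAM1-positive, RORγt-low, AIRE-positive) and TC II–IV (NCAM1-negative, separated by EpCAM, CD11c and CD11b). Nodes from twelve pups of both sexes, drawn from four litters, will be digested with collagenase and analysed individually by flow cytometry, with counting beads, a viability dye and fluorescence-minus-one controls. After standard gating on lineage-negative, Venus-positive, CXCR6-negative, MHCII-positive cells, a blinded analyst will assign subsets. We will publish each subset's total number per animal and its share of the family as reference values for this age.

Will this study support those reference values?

Twelve pups from four litters is a modest sample, so is it enough for a census? Littermates are correlated, which puts the effective sample between four and twelve, but individual measurements across both sexes should still give useful means and spreads. Could tissue handling spoil the counts? Collagenase is the appropriate way to release antigen-presenting cells, beads correct for the fraction acquired, and the dye excludes dead cells. Some loss is ordinary for flow-based reference values.

Might other RORγt-expressing cells inflate the family? The lineage gate removes T cells, and CXCR6 exclusion removes most MHCII-positive group 3 innate lymphoid cells, so I see little trouble there.

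But does every subset get through the Venus gate? TC I is RORγt-low, and Venus reports expression of that gene, so these cells should be the dimmest. If their signal overlaps autofluorescence, some will be discarded before NCAM1 is ever examined. A fluorescence-minus-one control shows where background ends, but cannot reveal how many real cells lie within it. Blinding and more animals would simply reproduce the same loss.

How much could that matter? Suppose a sample holds 400 TC I among 1,000 Thetis cells, and half the TC I fall below the threshold. Their count becomes 200, and their share drops from 40 to 25 percent. Every other subset's share rises by a quarter because the denominator has shrunk. Simply lowering the threshold would admit unrelated cells, so I need independent markers.

I think selective undercounting of TC I is a likely risk, although its size is uncertain, so I would not publish reference values from this gate alone. Run the census with a parallel gate for NCAM1-positive cells among lineage-negative, CXCR6-negative, MHCII-positive events regardless of Venus, and confirm their identity by intracellular AIRE staining in an aliquot. The confirmed Venus-dim or negative cells then belong in both the TC I count and the family total.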